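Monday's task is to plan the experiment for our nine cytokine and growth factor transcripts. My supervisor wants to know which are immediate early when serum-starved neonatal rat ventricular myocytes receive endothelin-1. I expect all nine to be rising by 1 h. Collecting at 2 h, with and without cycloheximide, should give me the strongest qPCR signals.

A strong signal won't help if I arrive after the inhibition has gone. In these cells, cycloheximide partly blocks some transcripts at 1 h, yet the difference is no longer clear at 2 h. I could mislabel any that behave that way.

I need untreated, endothelin-only, drug-only and combined wells at both times, in three independent preparations. That makes 24 samples. I'll look at the 1 h comparison first, and call a transcript resistant, and so immediate early, only if it loses under 20% of its induction at both harvests.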